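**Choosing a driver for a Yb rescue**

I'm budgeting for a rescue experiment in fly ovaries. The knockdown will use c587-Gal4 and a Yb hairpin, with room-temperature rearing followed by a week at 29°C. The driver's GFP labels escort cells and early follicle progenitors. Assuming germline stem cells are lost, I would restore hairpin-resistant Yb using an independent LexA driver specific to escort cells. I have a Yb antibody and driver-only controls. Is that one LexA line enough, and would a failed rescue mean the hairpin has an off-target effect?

**Best answer:** Budget for cap cell rescue too. In the fly germarium, c587-driven Yb RNAi on your schedule leaves Yb essentially undetectable in both cap and escort cells, even though cap cells show no GFP. Both types support germline stem cells, so the loss could originate in either or both. An escort-only rescue could therefore fail with a perfectly specific hairpin.

Choose your lines from a map of the missing protein. Stain knockdown and driver-only ovaries for Yb before and after warming. Identify cap and escort cells by position and shape, helped by the Gal4-independent marker PZ1444, and inspect terminal filament cells and follicle progenitors as well. Compare each type with its counterpart in controls, making sure the control signal stands well above background. A reduction at either time counts.

Then restore Yb in escort cells, in cap cells, and in all depleted types together, staining to confirm where it returns. Until those results separate the candidates, assign the stem cell loss to one or more of the depleted types.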